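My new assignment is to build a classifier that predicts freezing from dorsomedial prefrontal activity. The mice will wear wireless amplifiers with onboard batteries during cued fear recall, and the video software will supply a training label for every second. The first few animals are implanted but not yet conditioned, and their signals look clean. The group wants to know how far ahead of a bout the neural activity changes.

First I must test whether video can supply valid labels with this amplifier attached. I will habituate the implanted mice, then film full-length sessions from above and from the side, amplifier on and off, comparing locomotion, immobility, and head posture. A burdened mouse may park the device against a wall or the floor, making rest indistinguishable from freezing. My classifier could end up predicting head resting, and manual relabeling would not repair it. Reports of this are thin, so my own footage has to decide.

Any propping, or extra immobility beyond day-to-day scatter, means changing the load and repeating. Since I need bout onsets, a counterbalanced tether with a commutator is attractive. Once posture is normal, I can calibrate the labels, confirm low baseline immobility that rises with tones, and train with doubtful seconds counted each way.

If ambiguity stays common, onset prediction is off. I can offer tone-aligned activity, plus freezing from an unequipped cohort. Substituting prefrontal 4 Hz episodes as labels would make the claim circular.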